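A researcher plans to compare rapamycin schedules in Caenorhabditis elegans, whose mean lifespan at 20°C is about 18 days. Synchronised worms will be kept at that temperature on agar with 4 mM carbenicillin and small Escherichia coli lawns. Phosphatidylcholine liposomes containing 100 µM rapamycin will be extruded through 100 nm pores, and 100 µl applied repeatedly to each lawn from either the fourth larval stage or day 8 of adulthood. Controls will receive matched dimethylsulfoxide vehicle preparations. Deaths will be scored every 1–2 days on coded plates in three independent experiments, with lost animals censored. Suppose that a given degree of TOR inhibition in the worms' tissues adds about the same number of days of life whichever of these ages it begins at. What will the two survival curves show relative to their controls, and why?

Since equal TOR inhibition is assumed to add equal days at either age, the comparison turns on whether both schedules deliver enough drug. Liposomes enter by ingestion, and pharyngeal pumping declines with age, so late starters could be underdosed. However, most day 8 adults still feed, and repeated application keeps concentrated drug on their small lawn. Rapamycin is lipophilic and binds FKBP12 tightly, so slower intake need not reduce inhibition proportionately. Losing the benefit would require intake to become limiting through most of the remaining life, during which the early starters also feed slowly. A somewhat slower onset is more plausible than failed delivery.

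The other components also have secondary effects. Phosphatidylcholine is a nutrient, dimethylsulfoxide can alter lifespan, and repeated additions wet the lawn. The early group receives more of each, but vehicle liposomes given on the matching schedule account for this. Carbenicillin limits bacterial growth and pharyngeal infection in every arm, which should, if anything, help preserve feeding. Extrusion may lose some rapamycin to the membrane, but both schedules receive the same preparation. None of these is likely to remove the benefit selectively from older worms.

Both survival curves should therefore shift to the right of their controls by roughly the same number of days. Day 8 precedes most deaths in a population averaging 18 days, so nearly all late starters will receive treatment while still able to ingest it. Their gain may be slightly smaller, but starting at the fourth larval stage should offer little extra advantage.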